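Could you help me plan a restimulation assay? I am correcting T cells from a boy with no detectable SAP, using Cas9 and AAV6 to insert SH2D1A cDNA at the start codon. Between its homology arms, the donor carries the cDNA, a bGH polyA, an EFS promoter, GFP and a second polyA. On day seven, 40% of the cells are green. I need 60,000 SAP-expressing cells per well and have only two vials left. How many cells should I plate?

Most people would divide 60,000 by 0.40 and plate 150,000 cells, but those wells could contain almost no SAP. Your GFP has its own promoter, so it shows only that the donor is present. With this layout, cells can be bright green while the upstream cDNA yields essentially nothing. The internal promoter may suppress the native one despite the polyA. That explanation is untested and the evidence is narrow, so check your cells before thawing more.

1. Stain for intracellular SAP alongside healthy, unedited and donor-only controls, comparing intensity too.
2. Divide the background-corrected SAP-positive fraction by the GFP-positive fraction. Trust GFP only if the ratio is near one.
3. If it is low, run junction PCR with one primer outside the homology arm. Frequent correct integration without SAP means that neither sorting nor extra cells will help.
4. In that case, rebuild as cDNA without its stop codon, P2A, GFP, WPRE and polyA, with no internal promoter. Use arms of about 850 bp and stay below about 4.7 kb.

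Stain again, then plate 60,000 divided by the measured SAP-positive fraction.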